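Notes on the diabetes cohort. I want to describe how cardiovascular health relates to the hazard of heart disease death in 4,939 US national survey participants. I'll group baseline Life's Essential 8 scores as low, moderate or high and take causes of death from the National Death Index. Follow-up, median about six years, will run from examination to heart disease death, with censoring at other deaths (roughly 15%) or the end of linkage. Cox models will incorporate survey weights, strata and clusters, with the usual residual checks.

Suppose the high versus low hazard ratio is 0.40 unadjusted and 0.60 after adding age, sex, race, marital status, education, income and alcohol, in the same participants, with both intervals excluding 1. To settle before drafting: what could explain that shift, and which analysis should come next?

Let's follow a high scorer from examination onwards. She is probably better educated, better off and perhaps younger than a low scorer, and carries those advantages through follow-up. The crude model credits them all to her score. Adjustment compares her with similar people, so we expect the association to weaken.

Suppose she dies of cancer. Does censoring her distort our comparison? We are estimating the heart disease death rate among people still alive, so she should leave the risk set. Those 15% would matter for absolute risk, but both models handle them identically and appropriately for a cause-specific hazard.

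Could the shift be mathematical? Adding strong predictors can change a hazard ratio without confounding, but this non-collapsibility usually moves it away from 1. Ours moves substantially towards 1, in the same participants.

We therefore read the shift as confounding by the added covariates, most plausibly age and socioeconomic position. Next we tabulate covariates by score group and fit nested survey-weighted Cox models, adding age, then sex and race, then social factors and alcohol, to see where the estimate moves, remembering that order affects attribution. We report 0.60 as a 40% lower adjusted cause-specific hazard, with residual confounding possible.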